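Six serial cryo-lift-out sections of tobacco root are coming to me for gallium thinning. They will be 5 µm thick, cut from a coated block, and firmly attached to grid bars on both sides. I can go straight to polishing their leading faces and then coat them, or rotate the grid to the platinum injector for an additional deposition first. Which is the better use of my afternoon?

Losing sections during extra stage moves would be most people's concern, but these will be secured on both sides. What bothers me is starting a precision cut on an unguarded surface. Its texture probably runs down the cut as ridges, which a later coat preserves. Sectioning leaves my tops in just that state, so going straight to polishing, even gently, could cost me much of six lamellae in curtains.

The additional deposition is worth doing, provided that it caps the tops. I'll give them about 20 seconds of organometallic platinum head-on, polish the faces through the cap at 30 kV and 1 nA, and then coat the faces for about 60 seconds at 10°. Since others get mixed results, I'll inspect the first polished face before continuing. If I see ridges, the cap is the first thing to check.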